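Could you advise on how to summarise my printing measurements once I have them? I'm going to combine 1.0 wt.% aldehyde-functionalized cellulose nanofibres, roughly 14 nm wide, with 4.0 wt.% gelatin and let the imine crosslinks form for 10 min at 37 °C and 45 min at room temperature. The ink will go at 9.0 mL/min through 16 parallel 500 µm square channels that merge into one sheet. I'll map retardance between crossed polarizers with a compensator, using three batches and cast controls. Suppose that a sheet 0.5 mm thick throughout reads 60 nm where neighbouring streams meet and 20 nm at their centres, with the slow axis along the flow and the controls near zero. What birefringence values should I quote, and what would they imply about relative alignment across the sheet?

Everything mixed into the ink enters the channels, where shear aligns fibres most near the walls. Some water could migrate or be squeezed out, but mimicking your contrast would require a threefold difference in fibre concentration, which is unlikely in a crosslinked ink forming a uniformly thick sheet. Some alignment will relax after merging, so you measure what the gel retains.

Gelatin travels with the fibres and could add strain birefringence that cast controls would miss. However, soft, dilute gelatin would need large locked-in strains to rival oriented crystalline cellulose, so its share is probably small. The 14 nm fibres also contribute form birefringence, but that scales with alignment too.

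Finally, the light sums retardance through the depth. At the seams it crosses material sheared by the side walls throughout, whereas at stream centres it crosses aligned skins and a weakly sheared core. Dividing by thickness therefore gives a depth average.

Quote Δn = 60 nm/0.5 mm = 1.2 × 10⁻⁴ at the seams and 4 × 10⁻⁵ at the centres, with the spread across batches and controls near zero. These imply flow-parallel alignment in both regions, with depth-averaged orientational order about three times greater at the seams, repeating at the stream spacing. An absolute order parameter would need a fully aligned reference.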